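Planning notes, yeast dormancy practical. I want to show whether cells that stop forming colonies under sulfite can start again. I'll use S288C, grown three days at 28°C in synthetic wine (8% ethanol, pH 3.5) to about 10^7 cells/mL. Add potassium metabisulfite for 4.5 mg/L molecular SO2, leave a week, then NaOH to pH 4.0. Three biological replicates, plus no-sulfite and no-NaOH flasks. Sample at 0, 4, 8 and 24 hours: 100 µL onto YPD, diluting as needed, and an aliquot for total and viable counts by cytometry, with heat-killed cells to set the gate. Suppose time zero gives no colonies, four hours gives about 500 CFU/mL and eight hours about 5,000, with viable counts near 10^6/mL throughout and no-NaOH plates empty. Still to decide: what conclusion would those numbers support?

Your main rival explanation is a few survivors multiplying. An empty 100 µL plate means roughly under 10 to 30 CFU/mL, so reaching 500 in four hours needs doublings every 40 to 60 minutes, and the next tenfold rise needs about 72 minutes. S288C manages about 90 minutes in rich medium and will be far slower in spent wine with ethanol and sulfite.

Sulfite also travels onto the plates, where it could suppress colonies. However, the agar dilutes it roughly 200-fold, and YPD's near-neutral pH leaves almost no molecular SO2. NaOH, besides cutting molecular SO2 about threefold, adds a little sodium and might loosen clumps. Clumps containing culturable cells would already have formed colonies, though, so dispersal cannot plausibly explain a rise from nothing.

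Those numbers would support the conclusion that some cells which had stopped forming colonies on YPD regained that ability after the pH rise, with the empty no-NaOH plates tying recovery to that step. You can reasonably teach this as resuscitation from a viable but nonculturable state. By eight hours the colonies represent about 0.5% of stain-viable cells, so the claim covers a small subpopulation and leaves open whether the rest can recover.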